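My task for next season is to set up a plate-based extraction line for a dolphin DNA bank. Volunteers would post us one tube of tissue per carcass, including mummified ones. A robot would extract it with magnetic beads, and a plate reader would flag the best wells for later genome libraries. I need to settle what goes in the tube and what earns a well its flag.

The natural first choice would be skin in the tube and a concentration cutoff on the reader. But libraries need length, and concentration doesn't predict it, so I could be flagging wells full of tiny fragments. With mummified dolphins, skin leads on amount and purity while frozen muscle leads on integrity.

One posted tube won't be enough, then. I want a large bag of muscle, cut below and behind the dorsal fin and kept at −20 °C, since room-temperature ethanol leaves muscle DNA more fragmented. Skin can travel in 96% ethanol.

Will this carry over to beads? The advantage is known for common dolphins from western Portugal with one column kit. It may partly reflect how the tissues are processed, and labs disagree in their results. My first plate will therefore hold a few carcasses, with each tissue stored each way and all digested for the same time. I'll assess it by gel and long cetacean-specific PCR.

I'll specify frozen muscle unless that plate shows better long amplification from something else, and automated electrophoresis will assign the flags.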